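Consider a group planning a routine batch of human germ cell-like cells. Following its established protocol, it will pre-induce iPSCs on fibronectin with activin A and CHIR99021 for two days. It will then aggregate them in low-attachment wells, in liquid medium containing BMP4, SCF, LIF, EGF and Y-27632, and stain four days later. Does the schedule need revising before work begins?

The cells spend a long time attached before receiving their final inducing signal, and such intervals can determine which fates remain available. Matrix overlay cultures are a striking, unexplained example. They yield germ cell-like cells when 4% Geltrex is added, with ROCK inhibitor, about 2 hours after seeding, but give epiblast-like or amniotic cysts when it is added at 24 hours.

That failure requires a culture that relies on an overlay to set off its own inducing signals. This one has no overlay. BMP4 is supplied directly to the aggregates, and the preceding two days deliberately prepare the cells to respond to it. The 2-hour rule therefore does not apply, and the group should pre-induce, aggregate and stain on its normal schedule.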